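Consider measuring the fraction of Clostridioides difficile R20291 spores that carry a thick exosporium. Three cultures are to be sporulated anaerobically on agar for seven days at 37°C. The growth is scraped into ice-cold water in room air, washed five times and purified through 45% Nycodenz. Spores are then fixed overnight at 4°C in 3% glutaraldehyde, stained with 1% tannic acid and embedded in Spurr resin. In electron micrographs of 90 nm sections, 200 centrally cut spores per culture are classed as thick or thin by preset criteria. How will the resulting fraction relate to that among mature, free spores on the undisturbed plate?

Let's list what separates the spores we score from those on the plate: they have met air, been purified, and been fixed and sectioned.

We might worry about air because the exosporium is rich in cysteine, and oxygen could promote disulfide formation. But to change our fraction, that would have to move many spores between classes. A thick exosporium is a substantial deposit of protein assembled inside the mother cell. Free, dormant spores in ice-cold water have neither the biosynthesis nor a supply of material to build one. Oxidation might tighten existing layers, but it is very unlikely to create the thick type or the coat laminations.

Next we ask whether washing and Nycodenz favour one class, since that error would not cancel between cultures. If the true fraction were 30%, thick spores would need to be recovered at only about 60% of the thin spores' rate for us to read 20%. Both have the dense, dehydrated core that drives pelleting, so such strong selection is unlikely. We also use no protease or sonication to strip the surface.

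Finally, dehydration and tannic acid can alter apparent thickness, and oblique cuts exaggerate it. Central sections and preset criteria should confine this mainly to borderline spores, although a section can miss a local bump.

We should therefore obtain a fraction that reasonably represents the mature, free spores on the plate, with counting uncertainty of roughly six to seven percentage points per culture at 95% confidence. Processing in air should not materially shift it.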